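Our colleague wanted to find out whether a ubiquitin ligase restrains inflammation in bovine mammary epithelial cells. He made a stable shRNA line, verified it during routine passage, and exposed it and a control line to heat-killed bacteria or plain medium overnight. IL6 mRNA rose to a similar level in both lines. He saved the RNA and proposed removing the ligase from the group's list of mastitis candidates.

Verifying a hairpin at rest and then reading only the cytokine is common practice, but it assumes that silencing survives the treatment. A stimulus can restore the targeted transcript, erasing the difference under test. This can occur with no change in control cells.

Before discarding the ligase, he should measure its mRNA in all four sets of saved RNA. Taking ΔCq as ligase Cq minus reference Cq, he should compute R = 2^−(ΔCq_knockdown − ΔCq_control) separately for medium and bacteria, then test the hairpin-by-treatment interaction on ΔCq.

R is the share of transcript remaining. If it climbs toward 1 with treatment, the IL6 comparison settles nothing, and he should repeat it in a CRISPR knockout. A protein time course would show whether the ligase itself returns. If the protein stays low throughout, he can turn to saturation, redundancy, bypass or a real absence of effect.

Support for such rebound is slim and comes from DNA stimulation, so it may not occur here. His saved RNA lets him check cheaply.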